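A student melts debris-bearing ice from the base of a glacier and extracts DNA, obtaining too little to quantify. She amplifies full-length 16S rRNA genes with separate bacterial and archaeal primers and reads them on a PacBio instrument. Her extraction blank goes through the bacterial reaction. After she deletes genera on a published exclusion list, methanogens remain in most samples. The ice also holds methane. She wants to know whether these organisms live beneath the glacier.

The blank was amplified only with bacterial primers, while the conclusion concerns archaea in samples containing almost no DNA.

**Question 1. Why are the filter and the methane insufficient?**

Archaea, including methanogens, turn up in extraction blanks. Contaminant lists come mainly from bacterial surveys, so these organisms pass the filter whatever their origin. Methane makes residence plausible, but an introduced methanogen would fit equally well, and longer reads cannot reveal where DNA entered the tube. Removing a fraction f of a library also multiplies each remaining share by 1/(1 − f), so deleting half doubles the rest.

**Question 2. What should she do?**

Above all, she should sequence extraction blanks with both primer sets, even without visible PCR product. Field blanks, ice rinse water, and no-template controls need the same treatment. If the originals are gone, leftover reagents from the same lots are a partial substitute.

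Using unfiltered data, she should compare each methanogen variant's counts and prevalence in samples and controls at single-nucleotide resolution. Matches to laboratory blanks suggest laboratory contamination, whereas matches only to field controls point to sampling.

Before deleting shared variants, she should check whether neighboring or co-sequenced samples are rich in them, because aerosols and barcode errors can move real sequences into blanks. She should also revisit listed genera, since reads below roughly 97% identity to references may be misclassified residents.

Finally, she should run SourceTracker with controls as sources, remembering that its "unknown" fraction can hide unsampled contaminants, and corroborate key taxa through independent extractions, genomes, or cultures.

**Question 3. What may she conclude?**

Variants recurring in ice and absent from suitable controls are probable residents. Those comparably represented in controls are possible contaminants. Without archaeal controls, she should report their share of filtered reads and call their origin unresolved. They may well be real, but no safe abundance cutoff is established.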